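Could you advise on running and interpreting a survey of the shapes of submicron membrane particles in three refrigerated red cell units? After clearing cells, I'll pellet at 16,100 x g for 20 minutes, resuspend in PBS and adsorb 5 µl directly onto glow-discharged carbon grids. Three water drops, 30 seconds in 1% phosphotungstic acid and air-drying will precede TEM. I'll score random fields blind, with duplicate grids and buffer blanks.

The main concern is whether the particles keep their shapes on the grid. Red cell vesicles are soft, haemoglobin-filled sacs with little supporting skeleton. Moving them unfixed from PBS to water removes roughly 300 mOsm of external solute, and at this size water crosses in well under a second, so they can swell, round up or leak. Phosphotungstic acid does not fix them, and adsorption and drying then flatten or collapse them into cups, folds and irregular outlines. These distortions are as large as the differences being scored. Duplicate grids will reproduce them, and buffer blanks cannot reveal them.

Pelleting adds a lesser bias, because 16,100 x g for 20 minutes favours larger, denser particles and can clump them, leaving many small vesicles behind.

As planned, the survey will probably show a reproducible mixture of shapes substantially created by preparation, so its frequencies should not be reported as native. Use cryo-TEM of vitrified, minimally handled supernatant as the reference. If that is unavailable, fix in suspension with isotonic buffered glutaraldehyde before pelleting and washing, and compare fixed and unfixed aliquots from each unit. Fixation reduces drying artefacts without eliminating them, so cups, rods or tubules still need confirmation in a hydrated preparation.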